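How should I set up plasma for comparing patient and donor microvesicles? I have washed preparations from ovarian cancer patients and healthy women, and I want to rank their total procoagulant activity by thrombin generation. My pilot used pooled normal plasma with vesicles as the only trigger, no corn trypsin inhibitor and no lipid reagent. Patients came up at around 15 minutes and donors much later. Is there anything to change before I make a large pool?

Yes, block the pool's tissue factor pathway inhibitor (TFPI). Keep both reagents out, but with TFPI active, expect those slow donor curves to disagree between duplicates and often end unfinished, with inflated peaks and no usable area. Give thawed plasma 15 minutes at 37°C with inhibitory anti-human TFPI antibodies. Try 100 µg/mL, then titrate. Draw the big pool into low-contact-activation citrate tubes, such as Sarstedt Monovette, to keep blanks flat. The tube advice is less firmly established, so test a small batch for flat treated blanks and finished donor curves over 90 minutes.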